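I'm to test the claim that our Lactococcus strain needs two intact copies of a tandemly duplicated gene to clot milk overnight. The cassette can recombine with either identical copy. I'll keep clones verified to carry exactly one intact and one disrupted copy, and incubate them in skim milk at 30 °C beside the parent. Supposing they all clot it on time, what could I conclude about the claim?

With two targets and one cassette, my clones might all be of a single type. Knockout recovery from tandem copies can be heavily one-sided, and the copy responsible for a trait may escape entirely. That misleads whenever the conclusion needs both types to have been sampled, as “either copy will do” does.

The claim before me, though, is that two intact copies are required. A strain that clots milk with just one refutes it, whichever one remains. Even complete skew would leave that counterexample standing, and assigning the insertions couldn't change it.

I'll run the test as written. If the clones clot on schedule, I'll report that overnight clotting under these conditions doesn't require two intact copies.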